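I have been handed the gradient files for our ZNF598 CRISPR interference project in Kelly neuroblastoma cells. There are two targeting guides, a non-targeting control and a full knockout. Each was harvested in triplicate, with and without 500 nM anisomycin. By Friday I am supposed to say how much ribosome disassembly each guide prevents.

I first need a signal that actually depends on ZNF598. Halfmer shoulders are tempting, because splitting can strand a 40S on the message. But anisomycin produces them in knockouts too. If unchanged halfmers made up half my score, a perfect guide would read only 50%. Scaling them to the knockout would mean dividing by almost nothing, so I will report them separately.

What ZNF598 loss suppresses is the movement from polysomes into both 60S and 80S. An effective guide should therefore leave polysomes higher and both peaks lower than in the stressed control. I need 80S even though simple splitting predicts only subunits.

I will express those three regions as fractions of total ribosomal absorbance, trimming shoulders consistently, and take Δ as anisomycin minus unstressed. Percentage inhibition is 100 × (Δcontrol − Δguide)/(Δcontrol − Δknockout). I will average the regions whose controls separate clearly beyond noise, with errors from biological replicates.

This composite has little validation, so I will check that the regions agree. I will also compare unstressed traces, since reduced ribosome loading could imitate inhibition.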